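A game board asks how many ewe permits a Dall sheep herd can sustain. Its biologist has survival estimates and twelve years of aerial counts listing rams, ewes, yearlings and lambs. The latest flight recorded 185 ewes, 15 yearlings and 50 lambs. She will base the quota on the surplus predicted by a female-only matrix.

1. Why could applying 50/185 to breeders distort the quota?

The recorded ewes may include an unknown, variable number of yearlings of both sexes, so the surplus would be understated.

2. Which ratio withstands that mistake?

Pooling all yearlings with ewes gives R = 50/200 = 0.25, however the yearlings were labeled.

3. How should she predict female lambs?

She should use 0.5 × R × (A + 2Y), counting adult females (A) and yearling females (Y) at the lambs' census. Counting nonbreeding yearling females twice rebuilds the denominator, provided yearling males are seen equally often.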